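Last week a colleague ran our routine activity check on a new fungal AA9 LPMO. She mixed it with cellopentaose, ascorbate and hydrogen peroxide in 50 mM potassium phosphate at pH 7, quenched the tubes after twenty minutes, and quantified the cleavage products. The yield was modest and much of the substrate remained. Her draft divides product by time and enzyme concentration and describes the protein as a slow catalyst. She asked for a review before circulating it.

The endpoint cannot support "slow". Phosphate can shorten an LPMO's working life while leaving its starting speed intact. Record full progress curves in phosphate and MOPS at matched pH and temperature, reporting initial rate and total turnover separately. If a curve stalls with peroxide left, add fresh enzyme, since a restart indicates inactivation. Phosphate can also slow copper reduction about tenfold, but this costs product only when re-reduction becomes limiting. Check whether the buffer gap widens as ascorbate falls from 800 to 25 µM. Susceptibility varies, so avoid any blanket correction.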